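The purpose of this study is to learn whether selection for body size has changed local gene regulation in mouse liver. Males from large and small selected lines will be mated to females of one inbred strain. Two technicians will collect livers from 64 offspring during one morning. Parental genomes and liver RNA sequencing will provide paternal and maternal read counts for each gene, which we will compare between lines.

Cages from the two lines will be paired within randomised rack blocks. Each technician will alternate lines and record order, time and cage position. This is necessary because the maternal allele is an incomplete control: alleles that follow the daily clock differently change in ratio through the morning. In outdoor plant collections, such drift can reach more genes in ninety minutes than population differences do. It may be smaller in an animal facility, so we will estimate it.

After phasing variants and excluding reads with mapping bias, we will verify that the lines overlap in collection order. If they were taken consecutively, we will declare the comparison confounded and repeat it.

The primary model, weighted by precision and allowing for shared litters, will be:

log2(paternal/maternal) = line + block + technician + cubic polynomial of order within technician.

The main table will list the numbers of genes associated with order and with line, together with line effects before and after adjustment. Remaining differences will support cis-regulatory divergence in liver under these conditions. Attributing them to selection will require additional evidence.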